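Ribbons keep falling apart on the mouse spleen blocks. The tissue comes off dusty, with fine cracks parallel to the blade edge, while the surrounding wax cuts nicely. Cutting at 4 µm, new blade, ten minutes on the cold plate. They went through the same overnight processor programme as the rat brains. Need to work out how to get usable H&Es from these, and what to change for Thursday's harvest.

This looks like overprocessed spleen. A programme long enough for rat brain overdehydrates a small, blood-rich organ and leaves it brittle, which explains dusty tissue in wax that cuts well.

To rescue these blocks, I'll face them gently, then soak them face down in iced water for 20 to 30 minutes, since the cold plate chills without restoring moisture. Then I'll blot and cut slowly at 4 µm, discarding the first section or two and collecting the next few. The soak only penetrates a little way, so it will need repeating when the dust returns. Stubborn blocks can have five to ten minutes on dilute ammonia water or a commercial softener, followed by a rinse and more ice. I'll float sections at 40 to 42 °C, collect them on charged slides and dry them overnight at 37 °C, checking one H&E before cutting the rest. Single sections will do if ribbons won't form.

If regular cracks persist, I'll try a block that normally cuts well. Chatter in that one too would mean checking the clamps and clearance angle.

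On Thursday, I'll cut the spleens into pieces about 3 mm thick, fix them for 24 hours in at least ten volumes of neutral buffered formalin, and hold them in 70% ethanol for a separate, shorter run. A reasonable starting programme is 20 minutes each in 70%, 80% and 95% ethanol, three 20-minute changes of absolute ethanol, two 20-minute changes of xylene, and three 30-minute waxes at no more than 60 °C. If it has to run overnight, the delay belongs in the 70% ethanol so that nothing waits in hot wax.

I'll put a spare piece through first while the rest wait. A soft or greasy centre means lengthening the steps, while continued dustiness means trimming the absolute ethanol and xylene further.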